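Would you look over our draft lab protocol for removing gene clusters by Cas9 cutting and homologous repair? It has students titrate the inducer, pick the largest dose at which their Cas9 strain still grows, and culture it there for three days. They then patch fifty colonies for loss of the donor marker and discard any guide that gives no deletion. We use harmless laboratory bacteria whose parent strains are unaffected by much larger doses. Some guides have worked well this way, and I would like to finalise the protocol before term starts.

The most useful change is to require a brief, high-dose induction before anyone discards a guide. Your titration measures the ability to grow while making Cas9 for days. A cell being edited needs only to live through the exposure, because it can do its growing afterwards on an inducer-free plate. Holding the dose low enough for growth probably leaves too little Cas9 for weaker guides, so your draft risks throwing usable ones away.

I would give students these instructions.

1. Find the concentration that arrests the Cas9 strain and multiply it by about five. Check that the parent without Cas9 tolerates more than this.
2. Prepare an uninduced culture under selection.
3. Wash the cells, resuspend them in fresh medium at the high dose, and incubate for one normal doubling time. Withdraw the donor antibiotic from this point, because repaired cells lose resistance.
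4. Spread dilutions on plates without inducer and wait for colonies to recover.
5. Patch onto plates with and without the donor antibiotic. Count a sensitive colony as a deletion only after PCR from outside both homology arms and sequencing.
6. Screen about 3/p colonies, where p is the lowest frequency worth finding. Three hundred gives a 95% chance at 1%. Report a blank among n colonies as below about 3/n, together with the induction used. Fifty colonies cannot exclude a guide that works 5% of the time.

The fivefold dose and single generation are not established optima, and the evidence behind them is slight. For each new host, have someone compare a few pulse doses with no induction and your three-day treatment. They should record survival and confirmed deletions, then choose the highest frequency that leaves enough colonies.

For guides that already work, expect mainly to save time. Others may never work, and pulsing is unlikely to help where the inducer is itself toxic, the promoter is saturated or repair is limiting.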